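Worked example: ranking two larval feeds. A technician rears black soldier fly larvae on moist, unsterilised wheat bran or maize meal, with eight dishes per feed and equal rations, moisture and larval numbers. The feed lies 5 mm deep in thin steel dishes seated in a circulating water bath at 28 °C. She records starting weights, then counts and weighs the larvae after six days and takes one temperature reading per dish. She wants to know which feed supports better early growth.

Compare the feeds directly, treating each dish as one replicate. Calculate mean weight gain per larva for each dish, apply Welch's t-test, and report the difference with its confidence interval, alongside survival.

A single closing temperature would be inadequate for deep boxes of moist feed, which heat themselves on different schedules and can converge by harvest. Here, however, a 5 mm layer on water-bathed steel sheds heat too quickly to develop a hot core. Both groups grew at essentially the bath temperature, so the technician can attribute a growth difference to the feeds.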